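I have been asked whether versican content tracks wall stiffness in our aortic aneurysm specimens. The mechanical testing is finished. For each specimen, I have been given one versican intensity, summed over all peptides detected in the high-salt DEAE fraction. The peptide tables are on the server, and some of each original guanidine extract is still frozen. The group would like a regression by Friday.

I cannot treat these sums as tissue content. Cleaved N-terminal G1 fragments lack glycosaminoglycans and elute early, so a heavily cleaved specimen could look versican-poor. I expect that loss to outweigh the modest enrichment, leaving G1 weaker than in the extract, while C-terminal G3 may rise. Summing hides both changes.

I will deglycosylate and digest the frozen extracts to measure total extractable G1, checking a few against their fractions at equal loading. Then I will regress stiffness separately on extract G1, high-salt G1 and high-salt G3, labelling the last two as glycosaminoglycan-bearing forms.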